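**What a fraction contains**

Colonies from a homogenized lymph node are easily misread as proof that bacteria penetrated its immune tissue. The dissected organ includes a capsule and adjoining vessels, and trimming is unlikely to remove every bacterium lodged there. Only counting by compartment in stained sections shows where they were.

More generally, a sample is named for the part that interests us, but its signal comes from all its parts.

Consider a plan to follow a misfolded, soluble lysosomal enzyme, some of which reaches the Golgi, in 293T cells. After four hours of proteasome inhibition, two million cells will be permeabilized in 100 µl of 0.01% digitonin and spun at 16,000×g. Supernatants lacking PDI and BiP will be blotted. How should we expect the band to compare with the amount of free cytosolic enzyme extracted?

This supernatant is also named for one of its parts, and any others will add to the reading. Cytosol stands for the immune tissue, and small transport vesicles for the attached vessels. Enzyme inside them has never returned across a membrane, yet runs on the gel with enzyme that has. Expect the band to err high. The excess could be a minor share or the entire signal, and must be measured for each substrate.

The absence of PDI and BiP excludes substantial ER rupture, but vesicles remain at this speed regardless. The band is therefore an upper bound. Save an aliquot and centrifuge the rest at 100,000×g for 30 minutes at 4°C. The new supernatant should retain Hsp90 and lose the vesicle marker ERGIC-53. Expose both supernatants to 0.3 mg/ml trypsin for one hour at 4°C, with and without Triton X-100. Exclude from the free pool any enzyme that sediments or needs detergent to be digested.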